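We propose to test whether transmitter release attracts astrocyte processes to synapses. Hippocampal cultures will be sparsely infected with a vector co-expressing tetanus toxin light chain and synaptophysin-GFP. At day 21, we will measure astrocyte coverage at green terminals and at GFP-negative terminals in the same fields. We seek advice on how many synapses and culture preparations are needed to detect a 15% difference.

Patchy astrocyte growth would be most reviewers' concern, but both groups come from the same fields.

My concern is that one pass-or-fail reading assigns every case, with no test of the property it stands for. Real cases that lack the expected signature are then consistently misfiled. Root DNA offers an example: extracts rejected for poor absorbance ratios can amplify perfectly well when someone tries the PCR.

Here the reading is GFP and the property is silencing. The toxin acts catalytically, and can cleave VAMP2 where the reporter is undetectable. If a fraction f of your controls is silenced, you will see roughly (1 − f) times the true difference. Were f one third, a 15% effect would look like about 10%. More synapses would only tighten the interval around the wrong value, and you might conclude that astrocytes largely ignore release.

Please change the controls before fixing the numbers, because even a strict GFP cutoff cannot identify active neighbors. Infect sister cultures on the same day with either the toxin vector or a matched reporter-only vector, equally sparsely, and measure only GFP-positive synapses in both. Compare overall activity and astrocyte density, since the groups will now occupy separate coverslips. Then estimate coverslip variation in a pilot, and calculate replication with coverslip as the treated unit and preparation as a block.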